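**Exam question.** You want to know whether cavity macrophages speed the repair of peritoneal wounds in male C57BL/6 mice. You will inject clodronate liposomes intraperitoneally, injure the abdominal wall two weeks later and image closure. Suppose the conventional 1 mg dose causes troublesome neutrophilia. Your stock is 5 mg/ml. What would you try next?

**Model answer.** The inference rests on one agent's selectivity, and anything else it disables is counted as its target. CDK4 inhibitors illustrate this: at high doses they probably reach related cell-cycle enzymes, muddling the readout. Here the bystanders are liver and omental macrophages. If they assist repair, the cavity receives too much credit.

I would try 0.0625 mg (12.5 µl made up to 250 µl with PBS), which depletes without overt neutrophilia. However, it still kills most Kupffer cells within a day, and apparently some omental macrophages. TIM4-negative recruits restore liver counts, so I would measure totals and TIM4-positive fractions in all three sites at 24 hours, injury and endpoint. I would also test rescue with 100,000–200,000 congenic cavity macrophages on day eight, checking where they settle.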